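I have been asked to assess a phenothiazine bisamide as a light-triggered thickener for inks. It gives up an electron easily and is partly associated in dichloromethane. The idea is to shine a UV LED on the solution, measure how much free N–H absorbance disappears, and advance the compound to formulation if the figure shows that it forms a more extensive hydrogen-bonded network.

An electron donor under UV makes me wonder what else could empty that band. Alkyl triarylamine trisamides in chloroform photo-oxidise and lose far more free N–H absorbance than their few percent of detected radicals would suggest. Perhaps each radical perturbs several neutral molecules, though I would treat the numbers the same way under another mechanism. Whether this phenothiazine follows suit is something I need to check.

I'll illuminate half a batch and promptly run FTIR and UV-Vis-NIR on both halves, matched in age and temperature. For each I'll calculate 1 − A/A₀, where A is the free N–H area and A₀ is that of fully dissociated neutral compound at equal concentration and path length.

Loss balanced by normal stack bands, without oxidation features, counts as bonding. If new colour, near-infrared absorption and product bands reveal oxidation, I can only write "at most", with no deduction for radicals. In that event I'll request small-angle scattering and hold the compound back from formulation until there is structural evidence of a network.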